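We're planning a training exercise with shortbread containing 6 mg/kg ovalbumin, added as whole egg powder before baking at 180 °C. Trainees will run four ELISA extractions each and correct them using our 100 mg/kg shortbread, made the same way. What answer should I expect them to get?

Quite possibly the wrong one, because your correction is learned on one class of sample and spent on another. That predicts the familiar class's performance for both. Sequencers meet this when a culture-adapted virus control promises far more viral reads than field isolates deliver.

Your rich shortbread may flatter recovery similarly. In cookies, about 80% is recovered near 100 mg/kg, but only about 40% at 6. The reason is unknown, and this rests on one kit and recipe. If yours behave alike, trainees will read about 2.4, report about 3 mg/kg, and agree nicely with one another.

Measure recovery where they will be working. Bake separate references with 0, 3, 6, 12 and 30 mg/kg in the finished shortbread, extract them in the same session, and have trainees interpolate between the two readings flanking their own.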